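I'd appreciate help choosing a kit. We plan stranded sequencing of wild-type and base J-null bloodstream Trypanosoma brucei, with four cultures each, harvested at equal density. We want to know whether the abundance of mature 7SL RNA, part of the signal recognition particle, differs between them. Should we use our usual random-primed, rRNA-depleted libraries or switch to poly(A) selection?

An inclusive library can mislead when the change you want occupies a small share of a mixed signal. Perception researchers likewise lose a drop in rubber hand ownership by averaging it with steady touch ratings. In your mutant, depletion misses local antisense peaks that poly(A) selection reveals, probably because it recovers 10–100 times more background antisense. It does detect the broad rise after histone H4v loss, so termination surveys need both.

You, however, are counting one abundant RNA on its sense strand, and hidden antisense peaks cannot alter that count. Mature 7SL also lacks a poly(A) tail, so selection would discard your target. Keep your usual depleted libraries and compare normalized 7SL sense counts between strains.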